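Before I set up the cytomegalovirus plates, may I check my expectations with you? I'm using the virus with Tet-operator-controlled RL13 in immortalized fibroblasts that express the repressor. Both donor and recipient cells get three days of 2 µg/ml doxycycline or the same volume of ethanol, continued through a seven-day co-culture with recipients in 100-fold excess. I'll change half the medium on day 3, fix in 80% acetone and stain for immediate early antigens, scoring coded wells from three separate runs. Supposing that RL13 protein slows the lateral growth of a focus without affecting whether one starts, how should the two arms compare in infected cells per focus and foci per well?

Let's start with the donor cell. Doxycycline releases the repressor, so RL13 is on in that arm and off in the ethanol arm. Because we pretreat the recipients too, that state holds as virus passes outward. Medium renewal with drug should maintain induction.

Could the treatment itself shrink foci? Ethanol is matched, so it cancels. Doxycycline can impair mitochondrial translation, but it would have to slow viral replication appreciably, and at 2 µg/ml we expect a small effect at most. A virus without the operator would check that.

Next, progeny can enter a neighbour or escape into the medium. Repressing RL13 can increase release, and our half change leaves some behind to seed satellites. With an intact UL128 locus, spread stays largely cell-associated, so these should be few and recognisably small. Finally, acetone retains the nuclear immediate early antigens, so even recently infected cells reach our count.

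We should therefore see fewer infected cells per focus with doxycycline and about the same number of foci per well, given equal numbers of infected donors. We should use a low size threshold for scoring, so that slowed foci aren't mistaken for missing ones.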